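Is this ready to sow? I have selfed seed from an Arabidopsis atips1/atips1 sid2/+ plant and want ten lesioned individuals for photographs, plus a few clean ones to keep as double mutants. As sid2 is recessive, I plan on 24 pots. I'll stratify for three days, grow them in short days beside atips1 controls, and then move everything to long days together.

Best answer: Your numbers and your choice of keepers both borrow a dominance relationship from a different background. That is risky, because half the usual gene dose can leave a signal too weak to set off a response, even when other traits look normal.

Something like this probably occurs in atips1, where sid2 heterozygotes don't form lesions, going by the one allele combination examined. You would get about six lesioned plants instead of 18, and most keepers would throw lesioned offspring.

Revise the plan for dominant suppression, with three clean plants to each lesioned one. Raise about 70 plants to be reasonably sure of ten with lesions, adding seed for germination losses. Then genotype the clean ones, and keep only the third that are homozygous for sid2.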